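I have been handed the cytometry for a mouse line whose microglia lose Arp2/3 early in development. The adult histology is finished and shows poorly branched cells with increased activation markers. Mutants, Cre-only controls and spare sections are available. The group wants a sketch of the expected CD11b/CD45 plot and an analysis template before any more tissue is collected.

A quick sketch would send one cloud upward on both axes, and a gate built around it could lose the cells that changed most. Reactive appearance does not tell me that CD45 rises. With this kind of deletion, I should draw two CD45-low populations, one resembling controls and one much dimmer for CD11b.

Above all, I must avoid making bright CD11b a condition of entry. I will take live CD45-positive singlets, reject CD3, CD19, Ly6C and Ly6G, and look across the complete CD11b scale beside a fluorescence-minus-one control. I cannot insist on P2RY12 or TMEM119 either, as both may fall. If there are two clouds, I will calculate low/(low + high) for each mouse and record both intensities in each cloud.

On the spare sections, I will score CD11b among IBA1-positive cells once I have checked IBA1 against PU.1. That percentage need not match the cytometry. My expectation rests on a single model, so the sketch stays provisional, and I will still test for a slight CD45 increase.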